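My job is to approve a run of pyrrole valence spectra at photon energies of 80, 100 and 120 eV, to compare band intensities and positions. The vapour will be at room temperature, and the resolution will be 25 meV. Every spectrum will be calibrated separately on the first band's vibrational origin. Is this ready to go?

Analyser offsets could change between scans, but separate calibration takes care of that. What makes me pause is the reliance on one member of a cluster of lines while the excitation changes. If their relative strengths are rearranged, a neighbour can be mistaken for the reference.

That happens in resonant Auger work, where nuclear motion in a core-excited state can obscure the origin and leave binding energies too low. There I would choose the band with the steadiest envelope. But this requires core excitation, and pyrrole's lowest core resonances lie near 285 eV, far above our highest setting.

These are direct spectra, so I will approve the plan as written: locate the origin, assign its adiabatic binding energy, and shift each axis accordingly.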